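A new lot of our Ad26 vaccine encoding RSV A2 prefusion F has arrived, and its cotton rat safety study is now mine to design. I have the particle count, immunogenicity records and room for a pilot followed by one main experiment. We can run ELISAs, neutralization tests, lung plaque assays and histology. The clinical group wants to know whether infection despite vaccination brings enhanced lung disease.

Above all, I must pair a subgroup B challenge with vaccine doses at the edge of seroconversion. That is how I get antibodies and replicating lung virus in the same animal. With A2 challenge, almost every responder is protected even at low doses, and raising the inoculum to 10⁶ pfu mostly adds background alveolitis. Switching strain alone also fails, since cross-protection is nearly complete from 10⁶ viral particles upward.

First, I will pilot this lot in two- to threefold steps spanning 2×10⁵ to 6×10⁵ particles. Seven weeks later I will bleed the animals and give 10⁵ pfu of RSV B Wash 18537, collecting lungs after five days. Either binding or neutralizing antibody before challenge counts as seropositive. I want the dose at which about three quarters seroconvert. The window rests on one vaccine and one B strain in adult animals, so this check matters.

Next, I will divide the number of seropositive, infected animals I need by their pilot fraction. If that were one third and I needed 18, I would enroll 54 plus spares. The main experiment will follow the same schedule, favoring the window's lower end unless the pilot says otherwise. I will retain some protective-dose groups, because enhanced pathology can occur without culturable virus, as it can with protein vaccines.

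Before interpreting the candidate, I will confirm that formalin-inactivated vaccine produces significantly more alveolitis than mock vaccination or prior infection. Then I will compare three subgroups with each control: seronegative infected, seropositive infected and seropositive protected. Pooling could conceal a small increase in infected responders.

If a matched arm is required, I will add lung NS1 RT-qPCR normalized to beta-actin, with positivity above the mock-challenged geometric mean plus ten standard deviations. I will check that it tracks nasal titers and report it separately, since RNA does not establish infectious virus. Even clean results cannot exclude risk in infants.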